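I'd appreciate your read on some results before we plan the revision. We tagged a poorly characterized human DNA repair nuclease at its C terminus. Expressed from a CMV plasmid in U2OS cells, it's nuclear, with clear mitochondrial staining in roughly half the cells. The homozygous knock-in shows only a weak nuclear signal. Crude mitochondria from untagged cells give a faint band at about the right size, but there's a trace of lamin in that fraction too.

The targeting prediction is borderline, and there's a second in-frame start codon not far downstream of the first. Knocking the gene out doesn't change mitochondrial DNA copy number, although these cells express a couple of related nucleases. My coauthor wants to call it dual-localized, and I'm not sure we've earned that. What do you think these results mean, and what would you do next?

I agree that you haven't earned dual localization yet. You have a nuclear protein that can probably reach mitochondria when overexpressed. A small endogenous pool is plausible, but the knock-in is too dim to exclude it, and nuclear contamination could explain the band. Unchanged copy number says little, given the related nucleases.

My best guess is that the first AUG makes a mitochondrial form and the second a nuclear one. Your plasmid's leader and Kozak context could skew that ratio, so check whether they are native.

I'd first do protease protection on gradient-purified mitochondria from untagged cells, with knockout cells to validate the band. Try about 50 µg/ml proteinase K for 20 minutes on ice, comparing intact, swollen and Triton-treated samples. Blot for TOM20, TIM23, a matrix marker, lamin and histone H3. A band that survives like the matrix marker while nuclear markers disappear is good evidence. If it's too faint, immunoprecipitate from the knock-in after digestion.

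Meanwhile, mutate each ATG separately in a construct with the native 5′ UTR. If the forms separate, edit the first ATG endogenously and look for selective loss of the mitochondrial band. For function, measure mitochondrial DNA damage repair with the relatives depleted.

If the revision can't wait, write "nuclear, with mitochondrial localization detectable upon overexpression."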